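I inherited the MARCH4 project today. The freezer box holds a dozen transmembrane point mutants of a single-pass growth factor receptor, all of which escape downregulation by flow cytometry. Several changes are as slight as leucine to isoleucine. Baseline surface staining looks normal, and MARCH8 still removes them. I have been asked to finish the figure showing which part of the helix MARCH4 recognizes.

What do these mutants actually tell me? Each removes one side chain and introduces another, and either event could cause escape. If MARCH4 merely needs an unobstructive helix, I could be drawing a binding face out of interference. The MARCH8 control doesn't settle it, since interference can affect just one ligase.

I need to remove the native sequence all at once. I'll make the hydrophobic segment entirely valine at its present length, leaving the anchoring residues, both flanks and the tail lysines alone. If surface expression is comparable, I'll run it beside wild type and a resistant tail truncation. My score will be 1 − (log P − log B)/(log M − log B), from geometric means with ligase (P), without ligase (M) and without receptor (B).

Normal downregulation would make the replaced side chains dispensable, leaving native valines to check with polyleucine. Resistance would justify adding candidates back. I'll scan both flanks regardless. Meanwhile, my legend will say only that these substitutions prevent downregulation.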